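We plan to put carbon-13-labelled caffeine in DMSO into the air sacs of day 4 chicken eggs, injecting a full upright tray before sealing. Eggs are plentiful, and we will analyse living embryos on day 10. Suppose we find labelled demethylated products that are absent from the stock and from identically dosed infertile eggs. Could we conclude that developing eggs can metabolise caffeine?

Yes, although your routine resembles one that causes trouble. Leaving a dosed specimen where concentrated solvent can reach it may injure it. Early chick embryos reportedly die more often after even minutes upright, probably because they float directly beneath the DMSO. That is why, for a survival comparison, each egg is sealed and laid flat at once.

To mislead you, though, those deaths must be able to change your answer. You are asking only whether a conversion can occur. Losing some embryos cannot put labelled products into the others, and your stock and infertile eggs account for impurities and breakdown without an embryo.

Inject the tray as planned, collect the living embryos on day 10, and report the products as evidence of metabolism.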